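Just 0.01% saponin, left in every staining buffer, can erase the protein GRA5 from the rim of older Toxoplasma cysts. The detergent is there to admit antibodies, and the cyst wall still stains, so the protein seems to have migrated inward. A brief pulse leaves it in place.

When ribosomes are parted into subunits with EDTA, their RNA survives but certain proteins fall off. Anyone taking the RNA as proof of undamaged particles would judge those proteins unattached. In each case, a resilient component outlasts a treatment that removes a more delicate one.

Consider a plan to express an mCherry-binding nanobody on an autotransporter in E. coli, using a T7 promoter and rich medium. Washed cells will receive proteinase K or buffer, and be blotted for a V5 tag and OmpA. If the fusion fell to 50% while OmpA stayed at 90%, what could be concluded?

OmpA stands where the cyst wall and the RNA stood, and its survival says little about more accessible proteins. The fusion may have opened the envelope to protease. Since this assay reads disappearance as exposure, lost internal protein would exaggerate display, and "half is outside" could be entirely wrong.

Exposure would be undetermined. With OmpA at that level, the soluble periplasmic chaperone SurA can fall by nearly half, possibly because it lacks OmpA's protective anchoring. Blot SurA in the same samples and calculate the fractions remaining, F for fusion and S for SurA. If they agree within replicate variation, display has not been shown. If F is clearly lower, 1 − F/S gives a rough, unvalidated estimate, to be backed by surface staining of unpermeabilised cells.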